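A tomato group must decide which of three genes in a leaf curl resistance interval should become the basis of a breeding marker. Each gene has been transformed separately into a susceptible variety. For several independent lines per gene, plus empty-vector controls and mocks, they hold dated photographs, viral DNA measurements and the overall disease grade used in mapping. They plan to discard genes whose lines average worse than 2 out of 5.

The choice depends on how a grade arises. Let controls carry viral load V, and let a gene reduce it F-fold. Suppose yellowing requires a load above Y and curling a load above C. Whenever C < V/F < Y < V, controls show both symptoms, while transgenic plants are green but curled. This threshold explanation is unproven, so plot each symptom against load to check it.

If established curling earns a 3, the overall grade cannot fall below 3 anywhere in that range, even with F above ten. The cutoff would discard the right gene. Summing symptoms also blurs the responsive one with the unresponsive one.

It follows that the photographs need rescoring, blind and against matching mocks, with a separate 1 to 5 value for every symptom and date. Compare each with empty-vector controls using Mann–Whitney tests corrected for multiplicity. Estimate F as control load divided by line load.

Base the marker on the gene whose independent lines show less virus and at least one milder symptom, however far they remain from donor health. First confirm this in a repeat, specifying that symptom beforehand.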